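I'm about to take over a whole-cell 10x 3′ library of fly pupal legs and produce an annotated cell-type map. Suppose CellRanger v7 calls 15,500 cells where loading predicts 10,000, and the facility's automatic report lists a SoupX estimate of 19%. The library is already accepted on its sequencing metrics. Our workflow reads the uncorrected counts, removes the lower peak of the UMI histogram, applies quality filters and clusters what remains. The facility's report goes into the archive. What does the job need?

The gap between 15,500 and 10,000 catches my eye. CellRanger v7 routinely calls extra barcodes in this tissue, and counting those low-UMI barcodes as cells can lift SoupX's estimate. That matters when the estimate sets how many counts get subtracted, or when someone uses it to judge a library.

Here it does neither. I am working from uncorrected counts, acceptance rests on sequencing metrics, and the 19% is simply filed away. The low peak also leaves the data before clustering. Changing the calls to get a different estimate would do nothing for my map, so I'll use the existing output and follow our normal workflow.

1. I'll load CellRanger's filtered matrix and calculate the UMI total, gene count and mitochondrial fraction for every barcode.
2. I'll draw the usual histogram of log UMIs and place the threshold in the dip between the peaks, so that the cut suits this library.
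3. I'll discard cells that have fewer than 450 genes or more than 10% mitochondrial reads. I won't trim the survivors to 10,000, since the loading figure is only a prediction and the number passing basic filters can be about a third higher.
4. I'll normalise the counts, select variable genes, compute principal components and build the neighbour graph.
5. I'll cluster the cells, draw a UMAP and find the genes enriched in each cluster. Then I'll assign names using known leg markers.
6. I'll record the software version, the thresholds and the number of cells retained, and state in the methods that the counts are uncorrected.

The finished job is the labelled map, its marker table and that short methods note. I can start loading the matrix as soon as the files arrive.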